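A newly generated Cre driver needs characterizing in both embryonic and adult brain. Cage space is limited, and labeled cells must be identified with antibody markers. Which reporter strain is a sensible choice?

I'd use Ai14, the Rosa26 CAG-driven tdTomato reporter. It's bright in both embryonic and adult brain, survives PFA without needing an antibody, and fills cell bodies, leaving green and far-red free for markers. Homozygotes breed well, so one small colony covers everything.

Cross Cre males to homozygous reporter females. Fix embryonic brains in 4% PFA for 2 to 4 hours, or overnight at late stages, and perfuse adults before a similar postfix. Start with three animals per age and a Cre-negative littermate.

Another strain is better in a few situations:

- Choose Ai3 (EYFP) if you need the red channel for something else.
- A nuclear reporter such as Sun1-sfGFP makes counting easier in dense tissue, especially with transcription factor markers.
- Use mTmG if axons matter most, although its membrane label makes cell identification harder.

Ai14 records even brief, weak Cre activity, so adult labeling shows the driver's whole history. Compare it with Cre in situ hybridization to see what's currently expressed. Keep the reporter stock free of Cre, and watch for uniformly red offspring, which suggest germline or very early recombination. One litter from a Cre-positive, reporter-positive parent of each sex, mated to wild type, is worth the cage space to test this.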